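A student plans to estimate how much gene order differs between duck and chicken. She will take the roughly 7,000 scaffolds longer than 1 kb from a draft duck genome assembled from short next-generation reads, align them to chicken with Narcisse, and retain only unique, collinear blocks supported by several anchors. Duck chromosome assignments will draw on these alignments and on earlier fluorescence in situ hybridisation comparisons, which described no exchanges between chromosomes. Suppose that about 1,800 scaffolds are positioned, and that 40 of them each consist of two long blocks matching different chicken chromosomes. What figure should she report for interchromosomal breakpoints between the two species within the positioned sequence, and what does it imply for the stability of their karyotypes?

She should report 40 candidate junctions and no confirmed interchromosomal breakpoints. The true number cannot be obtained from these alignments, but it is probably far below 40 and could be close to zero. The result gives no good reason to abandon the view that the two karyotypes are very stable.

A scaffold matching two chicken chromosomes can reflect either an evolutionary rearrangement or an assembly error. Short-read scaffolds are built by linking contigs across gaps with paired reads, and repeats or chimeric library fragments can join pieces of different chromosomes. Forty out of 1,800 is about 2%, a plausible rate of misjoining for such a draft. Requiring unique, collinear blocks with several anchors removes spurious alignments, but it does not test the join, because both halves of a chimeric scaffold are real duck sequence and align well.

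The hybridisation comparisons also favour assembly error. They could miss small transpositions, but dozens of exchanges involving long blocks would be unlikely to escape them entirely, and bird chromosomes generally exchange material rarely. Her duck chromosome assignments cannot settle the matter, since they partly depend on the same chicken alignments.

She should first check whether each junction falls in a gap or repeat, and whether read pairs span it consistently. She should then test linkage independently, using markers on either side in radiation hybrid or genetic mapping, two-colour hybridisation on duck chromosomes, or long reads across the join. Flanks that map to different duck chromosomes identify a misassembly, and that scaffold should be split. Only junctions confirmed as continuous in duck, with the chicken placement also secure, should count as breakpoints. Even if none survives, gene order may still differ considerably through inversions within chromosomes, which need a separate count.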